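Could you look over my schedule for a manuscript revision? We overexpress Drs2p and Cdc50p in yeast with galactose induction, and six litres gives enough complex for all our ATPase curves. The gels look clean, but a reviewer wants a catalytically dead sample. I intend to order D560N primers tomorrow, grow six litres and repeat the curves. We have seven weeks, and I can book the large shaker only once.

Order E342Q primers too, and reserve the shaker for that mutant. D560N depresses expression of both subunits, so your one large culture could yield far too little. E342Q disables dephosphorylation while giving normal amounts of intact complex. You only need D560N if the reviewer requires a protein that cannot form a phosphoenzyme.

1. Induce small wild-type and mutant cultures together, and blot equal total membrane protein for each subunit. If both are already scarce, no purification adjustment will recover them.
2. Purify pilots and load equal culture equivalents next to serially diluted wild type. Matching the Drs2p loads would conceal a shortage.
3. Divide your six litres by the mutant's fractional yield relative to wild type. I cannot give you a reliable figure for D560N, so use your pilot.
4. Measure hydrolysis in phosphatidylserine with and without phosphatidylinositol-4-phosphate, and report the difference. Compare backgrounds per volume of identically prepared eluate. Even clean-looking samples can contain other ATPases, which concentrating a poor preparation would amplify.
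5. Confirm that E342Q cannot rescue a strain lacking DRS2.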